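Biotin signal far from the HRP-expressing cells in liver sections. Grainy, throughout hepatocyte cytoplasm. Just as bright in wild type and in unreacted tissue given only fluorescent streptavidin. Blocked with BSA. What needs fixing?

You need to block endogenous biotin. Hepatocytes are packed with mitochondrial carboxylases that carry covalently attached biotin, which gives exactly this grainy pattern. Equal signal in wild type and unreacted tissue shows that it is independent of your HRP reaction, and BSA does nothing to mask it.

First, look at a section with no streptavidin at the same exposure. If it is dark, biotin is almost certainly the cause. If the granules persist, especially in several channels, you have autofluorescence, and a far-red fluorophore plus a lipofuscin quencher will help.

The fix for biotin depends on when you label. If you run the HRP reaction on sections, use this order:

1. After permeabilising, apply unlabelled streptavidin or avidin at about 0.1 mg/mL for 15 to 30 minutes, then wash three times.
2. Apply free biotin at about 0.5 mg/mL for 30 minutes to fill its remaining binding sites, and wash thoroughly.
3. Run the labelling reaction, keeping azide out of the preceding buffers because it inhibits HRP.
4. Detect with fluorescent streptavidin in biotin-free BSA, avoiding milk and serum.

Include a blocked, unreacted section, which should now be nearly black. If it isn't, lengthen or repeat the block. Also run blocked wild type through the full reaction, since endogenous peroxidase activity in red cells and Kupffer cells may become visible once the hepatocytes darken.

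If you label the live or intact tissue before sectioning, do not block afterwards, because that would mask your deposited biotin too. An anti-biotin antibody can also recognise the carboxylases. Instead, switch to a fluorescent tyramide or to alkyne-phenol with click detection for imaging. For sections you already have, a mitochondrial co-stain helps distinguish the background, and if your HRP faces outward, staining unpermeabilised vibratome slices can reduce it.

The same carboxylases will turn up in any streptavidin pulldown, so expect bands near 75 and 130 kDa in every lane.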